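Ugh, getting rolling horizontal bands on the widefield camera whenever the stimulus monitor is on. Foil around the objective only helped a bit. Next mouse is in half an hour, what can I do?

Most likely, flickering monitor light is reaching the camera and beating against its rolling shutter. Set the monitor brightness to 100%, which often stops backlight pulsing, and turn off any eco or strobe mode. Restore your usual luminance with neutral density film, or note the change.

Then spend two minutes recording with the camera capped and the monitor on.

- If the bands vanish, it's light, probably entering at the window. Seal the gap from objective to headplate with a black cone and opaque putty, keeping the eyes clear. Cover any filter cube gaps and check that the emission filter is seated.
- If they persist, it's electrical. Separate the camera and monitor cables, plug both devices into the same power strip, and try another monitor if that fails.

For leftover optical bands, make the exposure a whole multiple of the flicker period. Try 16.67 or 33.33 ms for a 60 Hz display. Test on paper under a spare headplate with the real stimulus running.

If they're still there after twenty minutes, go ahead provided they're faint and nothing saturates. Keep an off-brain strip spanning all rows for row-by-row subtraction, and record a stimulus run with the excitation off, since leaked light can pass for a visual response.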